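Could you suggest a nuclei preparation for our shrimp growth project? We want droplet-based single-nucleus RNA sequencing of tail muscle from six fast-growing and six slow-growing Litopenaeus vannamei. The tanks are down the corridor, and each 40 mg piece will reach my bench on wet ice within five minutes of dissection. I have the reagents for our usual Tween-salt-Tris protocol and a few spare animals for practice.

Your muscle reaches the buffer without ever being frozen. Tween becomes a hazard in fragile frozen tissue such as shrimp hepatopancreas, where thawing in buffer has already freed the nuclei and detergent attacks them directly. Your nuclei will still be enclosed in tough muscle fibers, so use your usual protocol, Tween included.

1. Put each piece into 1 mL of ice-cold salt-Tris buffer containing 0.03% Tween-20 and 0.01% BSA.
2. Mince with spring scissors on ice for five to ten minutes.
3. Pass the suspension through a 40 µm strainer, rinse, and dilute with cold wash buffer containing RNase inhibitor.
4. Spin at 500 g for five minutes at 4°C, resuspend gently, and count.

Run a spare animal first and stain the preparation. You want free nuclei with smooth outlines and little fiber debris. Mince longer if nuclei remain inside fragments, and ease off if they bleb. Once you have settled the timing, hold it constant and alternate between fast and slow growers as you work.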